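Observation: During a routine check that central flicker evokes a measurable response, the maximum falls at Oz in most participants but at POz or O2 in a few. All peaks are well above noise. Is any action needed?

No action is needed. A maximum at POz or O2 in a few participants is normal. The folding of visual cortex differs between people, which changes where the response projects on the scalp, and small differences in cap position can also move the peak by an electrode. With every peak well above noise, the check has passed.

For later amplitude measurements, a small cluster chosen in advance, such as Oz, O1, O2 and POz, will accommodate this variation better than Oz alone.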